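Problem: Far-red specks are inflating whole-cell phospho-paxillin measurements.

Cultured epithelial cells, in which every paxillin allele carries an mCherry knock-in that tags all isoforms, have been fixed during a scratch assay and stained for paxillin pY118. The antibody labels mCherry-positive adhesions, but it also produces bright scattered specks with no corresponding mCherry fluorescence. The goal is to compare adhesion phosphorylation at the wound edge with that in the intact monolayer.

Mask on mCherry and leave the unmatched specks out. Discarding such signal is risky when the reference is an antibody that overlooks the modified protein, as certain vinculin monoclonals overlook pY822 puncta in fixed developing mouse heart. In these cells, the reference is built into paxillin itself and fluoresces regardless of epitope accessibility, so a bright accumulation of real phospho-paxillin should also show mCherry. Segment the adhesions, correct each channel for background, and calculate pY118 intensity over mCherry intensity within each outline. Compare edge and monolayer cells using identical acquisition settings.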